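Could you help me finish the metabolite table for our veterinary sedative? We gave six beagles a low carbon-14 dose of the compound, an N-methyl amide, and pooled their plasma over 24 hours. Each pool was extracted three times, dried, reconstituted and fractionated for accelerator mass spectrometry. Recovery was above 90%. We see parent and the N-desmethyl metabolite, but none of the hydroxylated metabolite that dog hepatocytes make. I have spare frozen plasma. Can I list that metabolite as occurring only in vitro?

For now, list it as "not detected in processed extracts." If the hydroxyl sits on the N-methyl group, your workup could have driven off formaldehyde and left the N-desmethyl compound. The label would still be recovered, and the profile would look normal. Evidence on how often this happens is thin, so test your own plasma.

1. Thaw untouched aliquots spanning the 24 hours. Precipitate the protein once, cold, and skip evaporation. This matters most, because reanalyzing the old extract alone would repeat any error.
2. Promptly run high-resolution LC-MS beside the fully processed extract. Search for parent plus 15.995 Da and parent minus 14.016 Da, confirming by retention time and fragmentation.
3. Compare metabolite-to-parent signal ratios. A hydroxylated peak that vanishes with full processing indicates a preparation artifact.
4. To test conversion, spike hepatocyte incubate into blank dog plasma and run both preparations.

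If the metabolite appears only in fresh aliquots, enter it as circulating but unquantified, and note that the N-desmethyl figure may include both. Assigning a concentration requires a calibrated assay with stability controls.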